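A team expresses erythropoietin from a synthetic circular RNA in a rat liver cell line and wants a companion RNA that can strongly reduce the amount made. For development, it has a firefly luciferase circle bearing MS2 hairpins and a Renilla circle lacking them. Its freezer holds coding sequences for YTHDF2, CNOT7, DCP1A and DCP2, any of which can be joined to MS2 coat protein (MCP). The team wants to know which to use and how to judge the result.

Question 1. Which fusions should be built first, and why?

Answer. Build MCP fusions of CNOT7 and DCP1A. It seems logical to dismiss tail-removal and cap-removal factors for an RNA with neither feature, but each can reduce a synthetic circle's protein yield by more than 90%. From YTHDF2, despite its role in circle decay, expect something like 40%. That value belongs to circles backspliced in cells, so the contrast is inexact. Let measured repression decide, because chemistry misleads: CNOT7 works without its catalytic activity, and DCP2 cannot be assumed to work just because its partner DCP1A does. Reserve candidates, supported only by plasmid reporters, are TOB2, CNOT2, CNOT4 and ZC3HAV1.

Question 2. How should the test be run?

Answer. Use synthetic RNA, since with plasmids an effector could act on splicing or the linear precursor. Treat the circles with RNase R and inspect them by electrophoresis, because digestion only enriches them. Seed 20,000 cells per well in a 96-well plate. The next day, transfect 75 ng of capped, tailed effector mRNA, 12.5 ng of firefly circle and 12.5 ng of Renilla circle. After 48 hours, divide firefly/Renilla for the effector by firefly/Renilla for Flag-MCP. A value near or below 0.1 is the goal. Verify that raw Renilla is steady and that a target without hairpins is spared, then find the onset and lowest effective dose.

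Question 3. What would a low value establish?

Answer. It would show repression, but neither complete shutoff nor RNA destruction. Measure the circle by RT-qPCR across its junction. Unchanged RNA points to blocked translation, although RNA stuck in endosomes can hide decay. Use CNOT7 D40A to ask whether catalysis matters, and never as a negative control. The approach rests on a single luciferase system, so the team should confirm it with erythropoietin, using its own cells, IRES and hairpin placement.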